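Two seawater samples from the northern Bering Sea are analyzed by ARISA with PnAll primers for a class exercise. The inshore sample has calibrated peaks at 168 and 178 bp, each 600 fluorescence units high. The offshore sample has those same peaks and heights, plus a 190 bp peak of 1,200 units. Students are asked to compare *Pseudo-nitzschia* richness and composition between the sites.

**1. Is the offshore sample richer?**

No. Both contain *P. delicatissima* (168 bp) and *P. arctica* (178 bp). The extra peak marks *Fragilariopsis oceanica*, a common cold-water diatom that the primers match perfectly.

**2. What belongs in the denominator?**

Only confirmed *Pseudo-nitzschia* signal belongs there. Each species contributes 600/1,200, or 50%, at both sites. Summing everything would wrongly give 25% offshore.

**3. How would an unfamiliar peak be handled?**

It might represent another polar genus, whatever its length. Report it separately, and exclude it from confirmed richness and the denominator until sequencing identifies it.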